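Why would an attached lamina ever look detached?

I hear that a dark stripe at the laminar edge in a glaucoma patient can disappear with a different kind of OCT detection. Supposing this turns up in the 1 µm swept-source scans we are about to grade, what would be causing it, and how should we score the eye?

Best answer: The tissue returns light, but conventional detection misses it because of its polarization. The resulting stripe can cross several B-scans and show en face. Birefringent collagen in the sclera is the likely culprit, although other tissue along the beam could be responsible.

Polarization-independent imaging removes it regardless. Record two orthogonal complex channels with balanced reference powers, find the stripe in |E1 + E2|², then look there in |E1|² + |E2|². Score disinsertion only if it remains without a vessel shadow. Score untested stripes as suspected, birefringence artifact not excluded.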